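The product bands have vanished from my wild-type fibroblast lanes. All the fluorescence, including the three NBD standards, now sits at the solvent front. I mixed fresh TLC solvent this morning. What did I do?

Your new solvent is almost certainly too polar. The standards moved too, so your products are probably sitting at the front with them.

1. Most likely you swapped the chloroform and methanol volumes or added too much water. Remake your usual recipe, measuring each component separately in dry glass. A common mix for NBD sphingolipids is chloroform/methanol/water at 65:25:4 by volume, which should form one clear phase.

2. You may have picked up the wrong bottle. Check the labels, and use unopened stock if a careful remake also fails.

3. The tank may have held leftover water or rinse alcohol. Dry it, replace the paper liner, and equilibrate it with new solvent for 30 minutes with the lid on.

Before using more sample, run just the standards on a spare strip. If they separate normally, go ahead with the remaining extracts. If they still run at the front with fresh bottles and a dry tank, check that the plates are your usual silica type.

If you have no extract left, keep today's plate in the dark, because you can probably rescue it. Scrape each lane's front separately, elute twice with 1:1 chloroform/methanol, spin out the silica, dry under nitrogen, and respot. Recovery will vary, so treat that run as qualitative.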